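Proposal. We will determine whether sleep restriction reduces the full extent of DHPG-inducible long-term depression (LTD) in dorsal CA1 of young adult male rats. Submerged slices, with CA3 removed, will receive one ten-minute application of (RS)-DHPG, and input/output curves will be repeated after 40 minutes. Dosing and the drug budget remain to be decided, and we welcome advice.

Review. This aim depends on driving a response as far as it will go. Doses adopted from common practice carry no such guarantee, even if they saturate some other measurement, and below saturation a loss of sensitivity can pass for a loss of range.

The tempting choice here is 100 µM. For unexplained reasons it induces only about half-maximal LTD, the dorsal EC50 being roughly 120 µM. Sleep-restricted slices could therefore seem to have a lower ceiling when they only require more drug.

Please budget for 1 mM, which consumes about 3.7 mg per 20 mL, and for a plateau check at 3 mM, which consumes about 11 mg. Include vehicle and 10, 30, 100 and 300 µM in separate slices, plus a high-dose control with mGlu1 and mGlu5 both blocked. Compare the groups' fitted maxima only if each is well constrained, with similar LTD at 1 and 3 mM.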